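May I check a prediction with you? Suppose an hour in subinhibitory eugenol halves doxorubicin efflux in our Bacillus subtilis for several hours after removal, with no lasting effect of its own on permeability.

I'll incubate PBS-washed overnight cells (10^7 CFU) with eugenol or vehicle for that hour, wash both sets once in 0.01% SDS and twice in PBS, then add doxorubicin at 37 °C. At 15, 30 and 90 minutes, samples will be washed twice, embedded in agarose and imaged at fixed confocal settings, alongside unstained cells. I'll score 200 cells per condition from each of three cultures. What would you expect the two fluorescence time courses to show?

Doxorubicin is fluorescent, so the signal above your unstained cells will follow the balance between entry and removal. If eugenol leaves permeability alone, the drug enters both sets at the same rate. Efflux matters more as drug builds up inside, so the curves should start close together and then separate. An effect lasting several hours comfortably covers your washes and the 90 minutes.

I did pause over the SDS, since a detergent could make Bacillus leaky. But 0.01% is roughly 0.35 mM, below the concentration at which micelles form, and it is one brief wash followed by two rinses before the drug goes in. Both sets receive it, too. To create a false difference, it would have to damage the eugenol-treated cells more, and with no lasting permeability change there is little reason for that.

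How big should the gap be? If pumps account for nearly all removal, halving their activity roughly doubles the steady-state concentration and slows the approach to it. Passive leakage out would shrink that ratio, and DNA binding quenches doxorubicin, so brightness won't track concentration exactly. I'd compare the curves using the three culture means as replicates.

I would expect both curves to rise, with the vehicle cells levelling off sooner and lower. The eugenol-treated cells should be slightly brighter at 15 minutes, more clearly so at 30, and furthest ahead at 90, by up to roughly twofold.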